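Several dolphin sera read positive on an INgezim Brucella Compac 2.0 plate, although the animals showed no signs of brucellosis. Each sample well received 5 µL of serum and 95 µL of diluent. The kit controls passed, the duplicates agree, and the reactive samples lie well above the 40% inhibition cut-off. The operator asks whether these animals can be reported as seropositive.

Yes, report them as seropositive. This kit tends to give false positives when dolphin serum is run at the livestock dilutions of 1:5 or 1:10, probably because concentrated serum blocks binding nonspecifically. Here, 5 µL in a total of 100 µL is already 1:20, the provisional working dilution for dolphins, so read the plate at 40% as usual. Further dilution could lose true positives. State the dilution on the report, and explain that antibodies show exposure, whereas confirming infection takes culture and PCR.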